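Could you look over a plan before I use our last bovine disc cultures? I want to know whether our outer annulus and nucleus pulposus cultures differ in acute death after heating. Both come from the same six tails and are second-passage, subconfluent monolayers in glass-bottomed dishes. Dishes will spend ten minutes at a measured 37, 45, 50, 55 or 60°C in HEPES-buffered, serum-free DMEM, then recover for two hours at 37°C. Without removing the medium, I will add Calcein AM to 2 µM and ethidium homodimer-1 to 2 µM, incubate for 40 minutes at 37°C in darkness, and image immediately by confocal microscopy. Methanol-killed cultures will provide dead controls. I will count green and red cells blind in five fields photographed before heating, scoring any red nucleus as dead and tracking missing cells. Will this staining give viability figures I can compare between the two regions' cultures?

Your comparison would suffer most if the dyes treated the two cell types differently for reasons unrelated to death. Nucleus pulposus cells can make a negatively charged, proteoglycan-rich matrix, which could hold up a positively charged dye like ethidium homodimer. That would concern me in tissue, but subconfluent monolayers have little matrix in the way, and your methanol controls will show whether dead nuclei stain properly.

Calcein AM has to be cleaved by esterases, and cells can pump it out, so one region's living cells might be dimmer. You are counting cells, though, so brightness matters little unless they become invisible. Your 37°C dishes would reveal that, because cells photographed beforehand would show neither color. There is also no serum to cleave the dye outside the cells. A freshly killed cell may retain some green signal, but your rule that any red nucleus means death settles those cases.

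Could the medium add an injury of its own? HEPES with the riboflavin in DMEM can generate peroxide under light, but you stain in darkness and image immediately, leaving little time for that to kill anything. The buffer's pH also falls with heating, by roughly 0.3 units at 60°C. That shift is brief and applies to both regions, so it is simply part of the heat treatment they share.

Heated cells may detach, and if one region's dead cells let go more readily, its viability would look falsely high. You avoid washing them away, and your earlier photographs let you count those that leave anyway, so unequal loss will be visible in your results.

Yes, I expect this staining to give comparable figures, and I would use the cultures as you have planned. I am fairly confident of that, although six paired tails may not resolve a small difference. Your figures will describe membrane integrity about two hours and forty minutes after heating. Some green cells may die the next day, but acute death is what you set out to compare.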